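This procedure is for choosing 16S primers to profile bacteria in soil and similarly complex communities. Choosing on predicted coverage alone can misjudge even the direction of a group's bias. In forest soil amplified with annealing at 53°C, 967f/1391r overrepresents Bacteroidetes relative to qPCR, although it is predicted to cover them poorly. It also recovers about twice the richness of 68f/518r, which has higher predicted coverage but overrepresents Alphaproteobacteria.

Coverage counts database sequences that pass a cutoff, whereas read share depends on how well a group amplifies relative to the rest of the sample, so the two need not agree. The cause of the Bacteroidetes reversal is unknown. They may truly amplify better than their neighbors, or the cutoff may be too harsh while qPCR undercounts them.

Score candidates by both total mismatch counts and PrimerProspector's weighted score. The two predict different gaps, and the more lenient counts can match sequencing better. The weighted score is 0.40 × non-3′ mismatches + 1.00 × 3′ mismatches + 1.00 × non-3′ gaps + 3.00 × 3′ gaps, plus 3.00 for a mismatched final base, and lower is better.

Sequence the same replicated extracts with every candidate. Run qPCR on those extracts for total bacteria, the dominant groups and any groups predicted to be missed, and divide each group's copies by total bacterial copies. One way is to use plasmid standards from 10³ to 10⁸ copies per μL, with EUB338f/EUB518r and Bact1369f/Prok1492r for the totals.

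Compare read shares with qPCR shares, looking for both excesses and deficits beyond replicate variation. If a group that matters differs in either direction, run a mock community through both methods and replace whichever primers miss its known composition.

The reversal is established for one phylum and one pair, in forest soil at 53°C, which does not make it the rule. In other habitats or PCR conditions, score both ways anyway, and check a few extracts by qPCR before making a costly change of primers.

Prediction remains useful for shortlisting. Mismatches at the 3′ end impair extension and cause real losses, and in these soils 341f/785r beats both pairs above on predicted coverage, richness and qPCR agreement alike. By default, include 341f/785r among your soil candidates, and keep the pair that best combines qPCR agreement, richness at equal depth and few organelle reads.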